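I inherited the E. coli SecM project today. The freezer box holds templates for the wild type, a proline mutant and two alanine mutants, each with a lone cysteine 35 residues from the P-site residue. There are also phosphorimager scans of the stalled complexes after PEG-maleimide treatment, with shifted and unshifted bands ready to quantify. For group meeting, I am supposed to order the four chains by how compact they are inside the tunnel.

Cysteines that have cleared the ribosome label only up to a plateau, and its height depends on the construct. Position 35 may be outside in all four of mine. If so, sorting these lanes would just sort plateaus, and an extended mutant labelling about half as well as wild type would look the most compact.

So I need cysteines at 20, 25, 30, 40 and 45 too, and beyond if I miss the floor or plateau. I expect 25 and 30 to be most telling. After identical labelling, quenching and peptidyl-tRNA precipitation, I will take background-corrected shifted signal over shifted plus unshifted, divide by that variant's plateau, and note where it passes one half. The variant with the most protected residues ranks as most compact. Variants sharing an interval stay tied.

I also want compact and extended references, plus RNase release to show that the hidden cysteines can react. Shielding outside the tunnel might explain unequal plateaus, but that is untested. Until the scan is done, my slide will report accessibility only.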